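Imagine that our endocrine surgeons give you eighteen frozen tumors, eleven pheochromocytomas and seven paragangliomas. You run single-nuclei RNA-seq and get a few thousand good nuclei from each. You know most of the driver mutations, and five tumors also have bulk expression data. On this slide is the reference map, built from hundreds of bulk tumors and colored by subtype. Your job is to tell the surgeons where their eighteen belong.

Most of you would add all the nuclei together, because the map came from whole tissue. But you cut a different piece, you recovered some cell types better than others, and those types carry different amounts of RNA. Your sum may be a mixture the bulk assay would never have seen. Catch a lot of adrenal cortex, and your tumor drifts toward samples contaminated with cortex.

So sum raw counts from the neoplastic nuclei only. Find them with chromaffin markers and inferred copy-number changes. Leave out cortex, stroma and immune cells, and also the sustentacular cells, which are diploid supporting cells.

Then quantile-normalize to the reference, remove platform offsets while allowing for genotype, and center and project the reference's clustering genes onto the fixed map. The neighbors give you the subtype.

Aren't some subtypes more vascular? Yes, but their tumor cells can still identify them. The risk comes when stroma or immune cells mainly define a subtype.

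Findings differ among labs, so build the all-nuclei version as well, and check both against your five bulk partners.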